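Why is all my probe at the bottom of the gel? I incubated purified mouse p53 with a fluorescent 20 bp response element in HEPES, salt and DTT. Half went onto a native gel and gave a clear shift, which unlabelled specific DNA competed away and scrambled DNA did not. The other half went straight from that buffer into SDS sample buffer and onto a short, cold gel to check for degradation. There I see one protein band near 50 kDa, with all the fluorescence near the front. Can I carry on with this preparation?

Yes, this is what intact p53 and a released probe should look like.

There is a circumstance in which you would look for DNA higher up an SDS gel. If the complex has first been mildly fixed with glutaraldehyde, a short duplex can remain with p53 during a cold run, even though that reagent reacts poorly with duplex DNA. Fluorescence then appears at the tetramer and its multiples.

Your sample, however, went directly from HEPES, salt and DTT into detergent. Nothing had crosslinked it. SDS therefore unfolded the protein, separated the subunits and freed the duplex, which ran far ahead because it is small and highly charged. Keeping the gel cold does not substitute for fixation.

Read the two gels in the ordinary way. The single band near 50 kDa is the monomer, with no obvious degradation at the sensitivity of your stain. The fluorescence at the front says nothing against binding. Your evidence for specific binding is the native shift and its response to the competitors, so continue with your native assays.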